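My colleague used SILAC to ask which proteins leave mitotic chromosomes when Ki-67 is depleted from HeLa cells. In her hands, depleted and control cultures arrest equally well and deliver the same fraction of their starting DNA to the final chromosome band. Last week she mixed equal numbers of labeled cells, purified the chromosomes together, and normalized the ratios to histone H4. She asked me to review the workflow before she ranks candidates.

Her workflow is sound. Mixing cells first becomes misleading when one population's chromosomes are preferentially lost, as seems to happen without condensin. That situation calls for separate isolations and equal DNA masses before any H4 correction. Her cultures deliver the same fraction of their DNA, so there is no recovery bias to remove, and purifying them together usefully cancels handling variation.

She should make the routine check that raw core histone ratios are near one, then rank candidates by log2(R_protein/R_H4), where R is depleted/control. Her replicates can follow the same protocol.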